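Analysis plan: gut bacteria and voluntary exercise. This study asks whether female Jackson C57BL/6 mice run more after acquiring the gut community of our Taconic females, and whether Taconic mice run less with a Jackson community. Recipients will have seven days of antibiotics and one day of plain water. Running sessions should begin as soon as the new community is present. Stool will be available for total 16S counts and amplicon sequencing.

Each Jackson recipient will be co-housed with one untreated Taconic female, which gives a donor-like community in about a day. Faecal or caecal gavage would need about a week.

Engraftment will be defined as gaining donor variants and losing native ones, judged against both untreated colonies and antibiotics-only controls. Total counts will not qualify, because they recover without any transfer.

Each direction will first be piloted for four weeks. Despite antibiotics, gavage can succeed one way and fail in reverse, and co-housing is not known to prevent this.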